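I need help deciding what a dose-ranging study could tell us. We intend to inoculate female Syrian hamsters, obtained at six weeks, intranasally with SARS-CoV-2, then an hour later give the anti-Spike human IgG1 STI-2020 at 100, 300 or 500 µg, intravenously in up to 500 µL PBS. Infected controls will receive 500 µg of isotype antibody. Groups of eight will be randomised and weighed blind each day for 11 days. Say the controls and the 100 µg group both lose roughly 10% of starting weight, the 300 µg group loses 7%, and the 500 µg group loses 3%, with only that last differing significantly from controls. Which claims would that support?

You could claim that 500 µg of STI-2020, given an hour after infection, reduces weight loss in these hamsters, with a pattern suggesting dose dependence. The 300 µg result is inconclusive, since eight animals could easily miss a three-point benefit, and 100 µg shows no detectable effect.

Might the injected human antibody itself affect weight? The top dose is only roughly 5 mg/kg, a modest amount, and controls receive the same quantity of isotype antibody, so that would not explain the difference. With randomisation and blind weighing, you can attribute the protection to STI-2020. The claim covers very early treatment and weight loss, since those are what you tested.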